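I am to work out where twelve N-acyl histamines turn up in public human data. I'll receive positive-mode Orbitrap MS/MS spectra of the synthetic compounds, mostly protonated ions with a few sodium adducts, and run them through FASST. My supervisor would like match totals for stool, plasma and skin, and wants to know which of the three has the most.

What stands out is the combination of acyl amides, positive-mode Orbitrap spectra and FASST. With that combination, most hits drop below a 0.7 cosine when scored against the raw spectra. I should expect something like one in twelve to remain, although that estimate is thinly supported and I'll find my own figure as I go. The reason for the drop isn't known. Adding up the search output would give my supervisor far larger totals than the raw data bear out.

A random subset would tell me quickly whether nearly everything passes, but I already expect heavy losses, so I'll do the whole list.

I'll set both precursor and fragment tolerances to 0.02 Da. For each hit, I'll take its universal spectrum identifier and the query's, and ask the GNPS spectrum resolver for the raw cosine at the same settings. Anything that won't load gets its own column, since it hasn't scored badly. To stay in, a hit needs a raw cosine over 0.7 and no fewer than three matched ions.

The sodium adducts may give too few fragments for that. If so, I can accept two ions within individual data sets, provided I inspect those spectra by hand.

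Only after filtering will I merge in the sample information and total up stool, plasma and skin. I'll also look at the fraction retained for each histamine conjugate and each sample type, because uneven losses could change which comes first.

I need to word the result carefully. Discarded hits aren't proven wrong, the remaining ones could be isomers, and no match in skin wouldn't prove absence. For any match we want to build on, I'll seek a sample to run alongside our standard under identical conditions, looking for retention time within 0.1 minutes and collision cross section within 2%.

My supervisor will get both sets of totals and a note on whether the leader changes, and my answer will come from the rescored set.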